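Four heat shocks, twelve hours apart: that is the schedule to avoid when inducing Etv2, a vessel-specifying factor, in zebrafish. One induction switches on a vessel reporter in muscle, but four leave essentially no such cells. Perhaps they die, or need the factor to clear.

What I take from this reading is that overdoing a useful step can erase its result, where I would have expected a plateau at worst.

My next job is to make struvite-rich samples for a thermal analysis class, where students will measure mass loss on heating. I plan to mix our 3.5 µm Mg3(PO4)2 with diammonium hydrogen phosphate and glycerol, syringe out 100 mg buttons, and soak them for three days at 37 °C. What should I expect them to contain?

Choosing heavily milled powder is my version of the four shocks, so I shouldn't assume it gives the most product. The fish can't tell me what forms instead, but for this paste it is known: mainly dittmarite and leftover powder, with just a few percent struvite and no better conversion. Fines probably choke off incoming water, even in little buttons. With one crystal water in place of six, the product would lose much less mass than the class expects.

I'll make coarse powder instead, sieving below 355 µm, dry-milling for about an hour and confirming a median near 13 µm. I'll check the phases by diffraction at three and seven days. Only if the syringe is too stiff will I use the fine stock, as a quarter of the Mg3(PO4)2.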